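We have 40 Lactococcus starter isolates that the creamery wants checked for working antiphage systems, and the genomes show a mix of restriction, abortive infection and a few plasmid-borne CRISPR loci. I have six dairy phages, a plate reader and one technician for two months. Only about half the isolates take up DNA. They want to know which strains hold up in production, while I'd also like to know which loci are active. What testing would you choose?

I'd test phage resistance in all 40, then do genetics on a few.

- In weeks 1 to 3, spot dilutions of all six phages on GM17 with 10 mM calcium chloride at 30 °C, including sensitive hosts.
- In weeks 4 and 5, follow milk acidification in triplicate, with and without phage, using the creamery's temperature profile. Include filtered factory whey, which best represents their phages.
- Spend the remainder on about five resistant strains. Check adsorption first, since missing receptors mimic defence, then express candidate loci in a sensitive, transformable host. Plasmid curing is an alternative for untransformable isolates.

Resistance overcome after one passage, and restored after passage on a permissive host, suggests restriction. Check CRISPR spacers against your phages, because without a match a negative means little.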